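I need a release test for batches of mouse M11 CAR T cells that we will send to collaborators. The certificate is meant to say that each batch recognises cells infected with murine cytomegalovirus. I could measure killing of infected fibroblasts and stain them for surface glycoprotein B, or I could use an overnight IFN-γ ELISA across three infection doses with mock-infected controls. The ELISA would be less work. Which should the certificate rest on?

Cytokine in these cocultures has two possible triggers, because glycoprotein B on free virions activates M11 cells without any targets. A rising ELISA curve with clean mock wells therefore cannot certify infected-cell recognition. Use killing together with staining.

For each run, confirm surface glycoprotein B on the infected fibroblasts. Then measure specific lysis, for example as virus-encoded luciferase released after six hours, comparing the batch with irrelevant-CAR and non-transduced cells. That readout can miss an active CAR, so hold a negative batch for another killing assay before calling it inactive.

When setting up the test, also document the particle response. Culture 50,000 cells from each of the three T-cell groups for 24 hours without fibroblasts, in medium or with purified virions at a multiplicity of infection of 0.5–8. Use 1 μg/mL anti-CD3 and anti-CD28 as the positive control.

List any coculture ELISA values as a response to infected cells, free virus or both, and sign the recognition statement when staining and lysis both pass.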